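Dear student,

A histogram of DNA differences between individuals sometimes has two humps away from zero. The standard model for dating a population's spread has room for only one, so it settles on the larger and delivers a date, often with an acceptable fit. A successful fit, you see, needn't vindicate the picture built into it. That brings me to your plan.

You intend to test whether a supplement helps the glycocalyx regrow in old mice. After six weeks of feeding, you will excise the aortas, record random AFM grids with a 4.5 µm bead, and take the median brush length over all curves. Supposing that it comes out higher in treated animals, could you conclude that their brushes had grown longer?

Your analysis also has room for only one population, and if there are two, its answer will lean toward the commoner. Your two humps are the covered and bare patches of excised endothelium. Bare ones don't announce themselves, because the brush model happens to read them as a short coat on a stiff cell. A supplement that merely filled in gaps would raise your median, and you would claim lengthening where there was none.

Please sort the curves before reading anything into them. Use hundreds, and fit two Gaussian components to log length and log deep modulus, keeping the best of many random starts. Make sure the labels form patches when mapped. Discard the lengths in the short, stiff group, which has no detectable brush. Then compare covered fraction and covered-site length separately across animals, and claim longer brushes only if the second rises.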